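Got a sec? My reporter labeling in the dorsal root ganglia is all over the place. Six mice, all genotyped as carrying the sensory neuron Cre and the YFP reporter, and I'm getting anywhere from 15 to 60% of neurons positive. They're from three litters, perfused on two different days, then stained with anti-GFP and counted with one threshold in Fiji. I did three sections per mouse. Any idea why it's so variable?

My best bet is staining variation combined with a fixed threshold. Sort your percentages by perfusion day and litter, then check these in order.

1. If they track perfusion day, suspect fixation. Recount the highest and lowest mice blind by hand. If the gap closes, threshold against each section's background and standardize postfixation, say two hours in 4% PFA.
2. If sections within a mouse disagree, you're undersampling. Count six to eight spaced sections from matched ganglia, such as L4, scoring only NeuN-positive cells with visible nuclei.
3. If differences persist, suspect mosaic Cre activity. Compare age, reporter zygosity, which parent supplied Cre, and tamoxifen dosing if applicable, then standardize them. Check non-neural tissue for YFP to catch early or germline recombination, since a constitutive Cre that fires briefly in the early embryo leaves permanent labeling, however specific its adult expression. Breed from sires whose offspring label consistently.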